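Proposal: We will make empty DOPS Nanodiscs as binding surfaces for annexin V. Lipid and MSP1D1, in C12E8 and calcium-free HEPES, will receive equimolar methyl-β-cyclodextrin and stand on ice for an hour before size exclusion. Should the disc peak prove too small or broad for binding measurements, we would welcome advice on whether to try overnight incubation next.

Review: This plan withdraws a solubilising agent abruptly while the components it releases are cold. When a quick step depends on a slower rearrangement keeping up, cooling can leave that rearrangement behind. That is probably what happens here: cyclodextrin captures detergent before the lipids have exchanged enough to make regular discs. You would have fewer, more varied binding surfaces, and could spend days extending the wait.

I would change the temperature first. DOPS is fluid on ice, yet with cyclodextrin it assembles poorly there, and a longer cool incubation cannot be counted on to compensate. Prewarm the mixture for 5 minutes at 30 °C, add the cyclodextrin in one portion and mix immediately. Allow 10 minutes for a small trial, or 15 at millilitre scale. Then chill, spin at 100,000 × g for 20 minutes and run the column cold.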